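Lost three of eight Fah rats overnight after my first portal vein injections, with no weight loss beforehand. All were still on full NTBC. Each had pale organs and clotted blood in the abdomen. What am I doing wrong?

They almost certainly bled from the portal puncture. A site that looks dry under anaesthesia can reopen as blood pressure recovers, and this is common in a first series. Check the five survivors now for pale feet, cold skin or a swollen abdomen, and involve your vet.

The likeliest fault is a torn vein or too little compression. Use a fresh 29 or 30G needle, bevel up and nearly parallel to the vein, and advance 3 to 5 mm with your hand braced. Connecting it through fine tubing while someone else pushes the plunger keeps the tip still. Lay gelatin sponge over the entry point before withdrawing, then press gently for three to five minutes without peeking. Leave the sponge there, return the bowel, and watch for another two minutes before closing.

Next, consider high portal pressure from injecting too quickly or delivering clumps, which forces blood back through the hole. For a 150 to 200 g rat, start with 2 to 5 million cells in 0.3 to 0.5 ml, filtered at 70 µm and given over one to two minutes. Pause if the bowel darkens. If your suspension contains heparin, leave it out next time.

If you kept the carcasses, look at where the clot is attached. Clot at the puncture with normal bowel suggests failed haemostasis, whereas dusky bowel and an engorged spleen suggest portal obstruction. Clot on a lobe or the mesentery points to a retraction tear, which you can avoid by handling tissue only with wet swabs.

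Before the next cohort, practise with dye under terminal anaesthesia so that leaks are obvious. Keep NTBC going through recovery, provide warmth, analgesia and 10 ml/kg of warm subcutaneous saline, and operate in the morning so you can check hourly.

If bleeding persists, inject into the lower pole of the spleen and ligate the site. The cells still reach the liver, and the technique is much more forgiving.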